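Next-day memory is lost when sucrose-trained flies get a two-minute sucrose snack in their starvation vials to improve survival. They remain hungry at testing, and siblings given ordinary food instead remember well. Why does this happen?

The likeliest cause is re-exposure to the reward itself. Meeting the training sucrose again without the odour probably prompts the flies to re-evaluate the association, weakening their learned approach. Starvation vials favour this, even for flies trained in vials, whereas sucrose in the T-maze or with a novel odour tends to spare the memory. Ordinary food tastes and smells different enough not to count as the same reward. Satiety fits poorly, since your flies remain hungry and their fed siblings remember. A low score does not, however, tell you whether the memory is erased or just unexpressed.

To check, split one trained batch and compare these treatments with unfed and sucrose-fed siblings:

- Give blank paper in an identical vial. Loss here would implicate handling.
- Give sucrose in a different form, such as in agar if you train on paper. Continued loss points to the sugar itself.
- Give arabinose, which is sweet but not nutritious. Memory should survive, since sweetness alone is not the same reward.
- Give the sucrose in odour-free T-maze tubes. Intact memory would show that the setting matters, though why it does is unclear.

For routine survival, use a brief feed of ordinary food at a fixed time, well before testing, then return the flies to 1% agar. If deaths continue, shorten the initial starvation by a few hours. Keep the feed identical across genotypes, and move flies to clean vials afterwards so that leftover food cannot sate them.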